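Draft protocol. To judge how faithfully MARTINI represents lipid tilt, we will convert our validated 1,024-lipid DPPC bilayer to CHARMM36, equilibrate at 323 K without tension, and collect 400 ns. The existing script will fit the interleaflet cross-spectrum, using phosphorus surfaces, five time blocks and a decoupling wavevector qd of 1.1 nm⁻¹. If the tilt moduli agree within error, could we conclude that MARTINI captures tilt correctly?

Comments. One side of this comparison supplies the measuring rule for both. That builds its properties into the other side's result, and can hide a difference. Scoring stillness as sleep works in lean mice, for example, yet can erase obese mice's extra sleep, possibly because wider bodies trip motion sensors more easily.

Here both box and qd come from MARTINI. CHARMM36 leaflets decouple at 0.82 nm⁻¹, so imposing 1.1 should make lost correlation look like greater tilt stiffness. That pushes the result toward MARTINI's, which is really about double. Agreement would not vindicate it.

The box is also too small for a corrected fit, leaving three wavevector magnitudes for three parameters. Revise as follows.

1. Rebuild with at least 1,800 lipids.
2. Sample well beyond 700 ns if you want about 5% precision in bending.
3. Fit qd and both moduli together, initially below 0.74 nm⁻¹.
4. Reset the limit to 0.9 times the fitted qd, and enlarge the box if fewer than four magnitudes remain.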